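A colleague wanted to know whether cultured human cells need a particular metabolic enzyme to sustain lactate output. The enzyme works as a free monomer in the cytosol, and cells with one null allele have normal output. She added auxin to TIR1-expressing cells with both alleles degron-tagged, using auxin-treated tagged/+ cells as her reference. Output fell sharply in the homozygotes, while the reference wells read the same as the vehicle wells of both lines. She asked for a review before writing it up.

Most people would begin by comparing the two treated lines, as she did, and that comparison is sound here. Both received auxin and both express TIR1, so they share any general effects of the treatment.

A treated heterozygote becomes a doubtful reference when the target is a stable part of an assembled structure, as cohesin is on meiotic chromosomes. Tagged subunits are built in alongside normal ones, and destroying them can weaken the assembly even though one gene copy would have been enough to build it. The supposed control may then show about half the phenotype. Findings differ between laboratories, so anyone using such a reference should check it against cells in which nothing is degraded.

Her enzyme, however, acts as single soluble molecules. Removing the tagged ones dismantles nothing on which the untagged ones depend, and leaves the cell with about the supply of a null heterozygote. Her vehicle wells already confirm that this supply is enough. She should keep her reference and report the difference, with its uncertainty across independent cultures.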